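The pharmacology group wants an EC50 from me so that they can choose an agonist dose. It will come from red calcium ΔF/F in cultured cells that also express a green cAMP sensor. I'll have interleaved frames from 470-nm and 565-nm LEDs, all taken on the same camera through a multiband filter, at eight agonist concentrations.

If cAMP fluorescence enters the red frames, my curve could blend two dose responses. I can't exclude that from the LED's label, since a 565-nm source can carry a 425-nm peak that passes its excitation filter and might excite enough green to matter. I'll install a cheap 450-nm excitation longpass, then image cAMP-sensor-only and untransfected wells under both LEDs at assay settings. I'll scale their 565-nm difference to the assay's brightest green. If that's appreciable beside red, I'll trace it with the longpass in and out. If it's negligible, I'll fit the EC50 directly.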